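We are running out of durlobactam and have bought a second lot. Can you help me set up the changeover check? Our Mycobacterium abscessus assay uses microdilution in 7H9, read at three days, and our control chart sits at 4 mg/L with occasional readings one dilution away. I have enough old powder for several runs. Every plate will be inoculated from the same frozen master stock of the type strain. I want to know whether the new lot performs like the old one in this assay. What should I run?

Run the two lots side by side in your usual broth assay.

There is a situation in which broth misleads with this drug and species. When you are asking whether an isolate has acquired resistance, a change such as PonA1 loss can produce a large rise on agar and almost none in broth. Your plates all receive the same susceptible master stock, however, so there is no altered strain to overlook. Only the powder differs, and substantially weaker powder will raise the apparent broth MIC.

1. Check each certificate of analysis and correct for potency and salt form. The mass to weigh in mg equals the volume in mL times the desired concentration in mg/L, divided by the potency in µg/mg.
2. Prepare fresh stocks of both lots on the same day, using the same solvent.
3. Make matching twofold series in one batch of 7H9, for example from 0.25 to 64 mg/L. Include drug-free growth wells and uninoculated sterility wells.
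4. Inoculate both series from one suspension at your normal density, and incubate them together under your established conditions.
5. On day three, confirm that the controls are satisfactory and read the lowest concentration preventing visible growth.
6. Repeat on two more days with fresh preparations, and divide the new lot's MIC by the old lot's for each run.

Set the acceptance rule beforehand. A sensible one is that both lots stay within your control range and that each ratio lies between 0.5 and 2. If the ratio is larger or smaller, or the difference always runs in one direction, recheck weighing, dissolution and storage before contacting the supplier.

A doubling series cannot resolve small differences in content, so use a chemical assay such as HPLC if you need exact potency. For this changeover, agreement in broth is sufficient. Record the lot number on your chart and carry on.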